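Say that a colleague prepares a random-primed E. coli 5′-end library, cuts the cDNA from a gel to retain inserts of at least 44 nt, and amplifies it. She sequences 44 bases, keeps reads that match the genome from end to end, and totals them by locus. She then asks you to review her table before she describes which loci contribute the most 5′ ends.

The natural first move is to sort the table and write off unaligned reads as junk. Yet in this type of library, something like half the reads can include 3′ adapter, even with that gel cut. Her filter removes them, and loci with mainly short inserts fall too far down the list.

Ask her to locate adapter in a sample of raw reads and plot its starting positions. If it turns up often, the table needs rebuilding. She should save the exact whole-read matches, clip one 3′ base from everything else, and rematch, continuing to a minimum of 14–16 nt. A length is usable only if real reads map clearly more often than shuffled reads do.

Her new table should separate 5′ positions by strand and matched length, because pooled totals can conceal differences between loci. A read matching n places contributes 1/n to each, with unique-only counts alongside. She should base her description on the differences that remain among unique reads at usable lengths.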